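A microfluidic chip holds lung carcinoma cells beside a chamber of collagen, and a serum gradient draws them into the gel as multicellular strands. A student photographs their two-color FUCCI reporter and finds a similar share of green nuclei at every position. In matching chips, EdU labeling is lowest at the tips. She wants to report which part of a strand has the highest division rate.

**Can she conclude that followers divide most?**

She cannot, because EdU marks where DNA is copied, hours before division. If cells replicate behind the tip and overtake their neighbors in G2, leaders can have both the least EdU and the most divisions. FUCCI green covers S and G2 together, so opposing gradients can look flat.

**Which measurements would expose such movement?**

At each rank, she should divide the G2 fraction (cytoplasmic cyclin B1 without phospho-histone H3) by the EdU fraction. Stationary cells with uniform phase durations give a constant ratio, whereas drift raises it tipward. She should also fix chips immediately after EdU pulses of 15 to 120 minutes. Drift places older, EdU-negative G2 cells ahead of younger, labeled ones.

**What would settle the matter in her chip?**

Evidence across laboratories is mixed, so she needs her own movies. Divisions per cell-hour at each rank answer her question directly. Averaging signed, tip-relative velocity across roughly a hundred tracks aligned at mitosis then tests whether cells advance beforehand.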